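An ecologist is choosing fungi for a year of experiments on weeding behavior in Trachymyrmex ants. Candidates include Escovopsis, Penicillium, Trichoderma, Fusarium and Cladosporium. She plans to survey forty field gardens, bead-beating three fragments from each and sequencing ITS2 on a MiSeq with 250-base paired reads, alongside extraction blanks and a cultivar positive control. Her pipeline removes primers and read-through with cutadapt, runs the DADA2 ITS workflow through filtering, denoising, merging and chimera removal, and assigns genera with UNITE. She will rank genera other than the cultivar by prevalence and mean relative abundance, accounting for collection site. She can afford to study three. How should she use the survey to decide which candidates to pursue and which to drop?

Dropping a genus because it is scarce in the reads makes sense only if its DNA would have reached the final table. Forty gardens with three fragments each should catch common associates despite patchiness. Bead-beating should open the spores of these molds, blanks will flag laboratory Penicillium or Cladosporium, and ITS2's weak species resolution matters little for ranking genera.

The less certain step is passage through amplification and read processing. The cultivar control shows that one basidiomycete gets through, whereas all five candidates are ascomycetes. Trimming read-through protects short amplicons, but paired 250-base reads can merge only inserts up to roughly 450 bases, and fewer after quality trimming. GC-rich or homopolymer-laden sequences can also amplify poorly or yield reads that fail the error filter. Such losses fall on particular taxa, so a genus could vanish from every garden while overall read retention looks healthy. Escovopsis is a plausible casualty, although that is uncertain without testing local strains, and it would be a costly one given its specialization on ant gardens.

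She should therefore add a mock community containing DNA from all five candidates, preferably local isolates, in a cultivar background, and follow each through filtering, merging and assignment. If one disappears during processing, she should rerun the whole survey using forward reads alone, truncated before quality declines, and confirm that the mock now recovers it. She can then pursue the three most prevalent candidates across sites, using relative abundance to break ties and treating the ranking as a measure of exposure rather than harm. A genus that is recovered from the mock but rare in gardens can be dropped, while one the method cannot recover must be judged on its biological relevance to weeding.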